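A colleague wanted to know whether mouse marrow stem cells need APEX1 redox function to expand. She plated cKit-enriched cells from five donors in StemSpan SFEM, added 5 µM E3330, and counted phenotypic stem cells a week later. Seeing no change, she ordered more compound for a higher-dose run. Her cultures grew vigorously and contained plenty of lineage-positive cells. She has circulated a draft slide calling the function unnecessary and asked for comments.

The telling detail is all those lineage-positive cells in an albumin-containing medium. SFEM favors rapid differentiation and inflammatory cytokine release. E3330 lowers basal interferon-response gene expression, and such cytokines may supply what the drug takes away. Her higher-dose run could therefore be just as uninformative.

She should change the medium first. A suitable low-inflammation recipe is F-12 with 0.1% polyvinyl alcohol (PVA), insulin-transferrin-selenium-ethanolamine, 10 ng/ml SCF and 100 ng/ml TPO. Each donor should supply four arms, covering vehicle and E3330 in both PVA and SFEM.

On days 3 and 7, she should record absolute Lin−Sca-1+cKit+CD150+CD48− numbers, since percentages can climb while cells are lost. She can then compare log(E3330/vehicle) between media with a paired test. A lower value in PVA would show that her original conditions understated the effect, and APX2009 would provide a check with a second inhibitor.

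The reason for such masking is less certain than its occurrence, so she should assay cytokines and check target engagement in both media. For now, her slide should read, "No expansion defect was detected in SFEM."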